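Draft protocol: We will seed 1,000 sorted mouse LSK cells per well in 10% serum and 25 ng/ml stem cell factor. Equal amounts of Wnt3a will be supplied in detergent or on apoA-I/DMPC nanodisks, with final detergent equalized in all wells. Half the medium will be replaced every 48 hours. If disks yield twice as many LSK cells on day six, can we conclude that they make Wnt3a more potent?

Comments: Detergent toxicity is the obvious objection, but equalizing the detergent answers it. However, one arm still receives a vehicle that the other lacks, and whatever a vehicle does gets attributed to its passenger. In fly neurons, even a silencing RNA with no target can activate the energy sensor AMPK, possibly by engaging the silencing machinery. Here the vehicle is the disk, and the doubling would probably exaggerate any gain in potency.

Empty disks can themselves expand both total and LSK cells, although HDL suppresses progenitors under LDL stimulation. The mechanism is unknown, and β-catenin is not detectably stabilized, so a signaling assay cannot replace these additions:

1. Add buffer and empty-disk wells, matching the loaded disks in lipid, apoA-I, detergent and feeding.
2. Report viable totals and absolute LSK numbers.
3. Divide loaded by empty disks, and soluble Wnt3a by buffer, within each experiment.
4. Compare those two ratios across independent experiments before claiming that disks improve Wnt3a's effect.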